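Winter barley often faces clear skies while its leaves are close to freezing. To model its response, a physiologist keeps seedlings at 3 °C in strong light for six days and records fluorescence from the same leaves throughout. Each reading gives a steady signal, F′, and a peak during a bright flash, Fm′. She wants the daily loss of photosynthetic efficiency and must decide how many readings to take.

Start with how the peak arises. Calculating ΦPSII = (Fm′ − F′)/Fm′ requires a flash that closes essentially all PSII centres, so every reading briefly floods the electron carriers. Cold slows both the carbon fixation that drains them and the repair of any damage.

As a simple model, suppose each flash leaves a small unrepaired loss d. After T hours of illumination, sampled every Δt hours:

observed loss ≈ loss from cold and light + d × T/Δt.

Moving from hourly to ten-minute readings multiplies the second term by six. Counting photons is falsely reassuring, because a small dose does not guarantee a small d.

This mechanism is plausible but unproven, and it cannot supply Δt. Limited experience with Arabidopsis suggests substantial inhibition below 60 minutes, so start at 60. Hold any daytime dark relaxation to roughly two minutes, since more can introduce further stress.

Barley's limit may differ. Expose matching seedlings but measure them only before dawn, which removes the daytime term. Compare daily Fv/Fm = (Fm − Fo)/Fm, from the dark-adapted minimum and maximum, and one closing ΦPSII. Increase Δt if the hourly seedlings score lower.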